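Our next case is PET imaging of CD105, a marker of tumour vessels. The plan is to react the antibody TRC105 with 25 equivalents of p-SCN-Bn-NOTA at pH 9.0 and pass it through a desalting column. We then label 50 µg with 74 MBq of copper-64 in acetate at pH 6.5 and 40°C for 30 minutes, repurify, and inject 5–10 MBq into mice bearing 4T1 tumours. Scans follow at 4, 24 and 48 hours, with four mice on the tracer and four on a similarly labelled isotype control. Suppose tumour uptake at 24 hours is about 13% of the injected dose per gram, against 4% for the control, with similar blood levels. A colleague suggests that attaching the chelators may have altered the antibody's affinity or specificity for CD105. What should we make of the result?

We should read the result as good evidence that the tracer targets CD105 in the tumour, with uptake about 3.3 times that of the control, an excess of 9% of the injected dose per gram.

Could the chelators have changed the binding? They attach to lysines, and heavy modification near the binding site can weaken an antibody. However, much of the isothiocyanate hydrolyses or remains unreacted, so 25 equivalents typically leave only a few chelators on an IgG with roughly 80 to 90 lysines. The labelling conditions are also mild. Any loss of affinity would pull uptake towards the control value, so it could not explain the excess we see.

A new specificity is very unlikely to arise from a few small chelators, and any general stickiness they add should be shared by the similarly labelled isotype. That control also accounts for passive accumulation through leaky tumour vessels, while the similar blood levels rule out longer circulation as the explanation. The conjugate has evidently kept enough binding to image CD105 in these tumours.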